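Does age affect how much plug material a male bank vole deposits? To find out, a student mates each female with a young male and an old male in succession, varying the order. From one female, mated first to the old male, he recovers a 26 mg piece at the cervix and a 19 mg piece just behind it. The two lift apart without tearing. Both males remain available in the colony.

**Did the young male deposit 19 mg?**

We cannot tell. Despite the clean separation, the cervical piece may include his material too. Assigning by position would shortchange him and overcredit the old male equally.

**What should the student record?**

He should note both positions, both weights and the 45 mg total, enter each male's plug mass as missing, and report the exclusion.

**How can he compare ages?**

He can weigh plugs from single matings after at least a week's rest, or use seminal vesicle mass after verifying that it predicts single-male plug mass.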